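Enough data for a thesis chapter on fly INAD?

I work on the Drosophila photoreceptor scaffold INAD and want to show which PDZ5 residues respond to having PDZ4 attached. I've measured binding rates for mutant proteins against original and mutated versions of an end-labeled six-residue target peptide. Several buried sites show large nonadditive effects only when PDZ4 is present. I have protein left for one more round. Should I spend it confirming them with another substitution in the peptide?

Spend it repeating those cycles with a longer piece of the natural target, both with and without PDZ4. Another substitution would keep the same short backbone and dye placement. Distant couplings can show up at two peptide positions and still disappear once the ligand is extended, even at nearly unchanged Kd. Your two constructs might then differ far less than they do now.

Try around fifteen residues with your existing substitution. Include wild type, the sites you plan to discuss and a couple that behaved additively. Get Kd from koff/kon, without mixing phases from different conformations. Coupling is RT ln[(K protein mutant × K peptide mutant)/(K wild type × K double mutant)], so negative means the pair hurts binding more than expected from each alone.

Now tabulate coupling with PDZ4 minus coupling without it, for each length. Replicate and propagate errors, because even good kinetics leaves differences under about 0.2–0.3 kcal/mol doubtful. Claim a PDZ4 effect where the difference holds for both peptides, and describe the others as specific to one ligand's complex.

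Little is known about how general this is, so either outcome is plausible. Extension also shifts your label, and telling those causes apart would take a relocated dye or competition with unlabeled peptides of both lengths.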